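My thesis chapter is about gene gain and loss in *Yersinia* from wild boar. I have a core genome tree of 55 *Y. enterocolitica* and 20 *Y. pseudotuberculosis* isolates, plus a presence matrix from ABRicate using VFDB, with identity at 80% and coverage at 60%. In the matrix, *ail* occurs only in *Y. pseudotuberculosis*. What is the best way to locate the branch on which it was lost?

Most people would feed the matrix straight into an ancestral state reconstruction, but that could map a loss that never happened. Your search can produce exactly this pattern by recognising *Y. pseudotuberculosis ail* and other virulence genes while overlooking every *Y. enterocolitica* copy. Distance from the database reference is the likely reason, though direct evidence is lacking.

See which species that reference belongs to, then download a *Y. enterocolitica* genome known to contain *ail* and repeat your command on it. If the gene goes unreported, recode those 55 zeros as unknown. Your positives in the other species offer no reassurance.

Rebuild the column by annotating with Bakta and aligning possible Ail proteins to a reference from the matching species. Calibrate cutoffs on established carriers and non-carriers, as annotation labels alone can confuse Ail with OmpX. Be suspicious of any remaining zero alongside *ystA* or virulence plasmid genes.

Reconstruct gains and losses only from the corrected matrix, and put the database release, cutoffs and control outcomes in your chapter.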